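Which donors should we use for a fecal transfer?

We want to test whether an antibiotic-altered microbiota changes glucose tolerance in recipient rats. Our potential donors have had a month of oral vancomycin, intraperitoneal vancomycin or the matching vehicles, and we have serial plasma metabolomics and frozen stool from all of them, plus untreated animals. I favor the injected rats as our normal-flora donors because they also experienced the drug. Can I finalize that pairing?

Use vehicle-treated rats as your normal-flora donors, and treat the injected rats as a separate, possibly disturbed group. Although vancomycin leaves mostly through the kidneys, repeated intraperitoneal doses can depress secondary bile acids and hippurate as oral doses do. If both donor communities are altered, you could miss a real effect on glucose tolerance.

Before using injected donors, assay their stool for drug and community composition. Test oral donors too, since residual antibiotic could carry over.

Transform your plasma data to log10(value / same-day untreated median), fit treatment and day as fixed effects with a random animal effect, and cluster the t-values for each arm against its vehicle. An oral-like profile with repeated falls in several secondary bile acids disqualifies them as normal donors.

Low hippurate alone cannot decide this, because it falls by either route and also reflects host conjugation and kidney function. Raised taurine-conjugated primary bile acids are more selective for gut exposure, though normal levels don't clear a donor. The evidence is thin and mostly from plasma, so the stool results matter.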